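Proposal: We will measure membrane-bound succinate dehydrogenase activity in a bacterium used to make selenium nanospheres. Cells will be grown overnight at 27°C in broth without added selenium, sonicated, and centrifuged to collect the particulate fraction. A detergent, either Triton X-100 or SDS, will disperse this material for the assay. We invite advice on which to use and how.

Review: Choosing a detergent by its mildness can mislead when particles rely on an adsorbed coat to stay apart. This organism's selenium spheres could be such a case, since Triton can remove less cap than boiling SDS yet cause more clumping. SDS effects vary too, and laboratories disagree, so work on those spheres calls for separate checks of cap and aggregation.

These cultures, however, receive no selenium from which to build spheres. The pellet is ordinary membrane, and the aim is to keep a protein folded, which nonionic detergents usually allow and SDS usually prevents. Use about 1% Triton in cold buffer, spin out insoluble material, and assay the extract.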